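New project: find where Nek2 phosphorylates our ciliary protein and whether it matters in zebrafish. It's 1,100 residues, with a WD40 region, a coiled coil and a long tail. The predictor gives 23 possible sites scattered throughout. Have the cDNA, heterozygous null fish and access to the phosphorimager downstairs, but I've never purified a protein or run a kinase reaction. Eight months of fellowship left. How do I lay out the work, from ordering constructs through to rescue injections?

I'd map the sites by mass spectrometry on full-length protein made in mammalian cells, using purchased Nek2, and develop the fish rescue in parallel. That spares you most purification and keeps docking sites intact.

1. This week, order FLAG-tagged wild type in pCS2+, which serves for both transfection and mRNA synthesis, plus active and kinase-dead Nek2 plasmids. Arrange radiation training and book the mass spectrometry facility.

2. In months one and two, incross the heterozygotes and find a phenotype scorable by two to three days, such as body curvature or heart looping. Try rescuing with 50, 100 and 200 pg of capped mRNA at the one-cell stage. If maternal product masks the phenotype, try adding a validated translation-blocking morpholino.

3. Meanwhile, immunoprecipitate the protein from HEK293T cells, treat with lambda phosphatase and wash well. Incubate the beads for 30 minutes at 30°C with 100 ng Nek2, 100 µM ATP and 5 µCi gamma-32P ATP in 30 µl of 50 mM HEPES pH 7.5, 10 mM MgCl2, 1 mM DTT and phosphatase inhibitors. Run, dry and expose the gel. Include no-kinase and kinase-only lanes, and practice on beta-casein first.

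4. In month three, submit nonradioactive reactions with and without Nek2, plus protein from cells coexpressing active or dead kinase. Prioritize conserved sites found both ways. If expression or coverage is poor, use GST fusions of the tail and coiled coil. WD40 domains rarely fold well in bacteria and can test falsely negative, so try pieces of about 120 residues around conserved predicted sites before dropping that region. Short pieces can expose buried sites, which the next step checks.

5. In month four, make individual and combined alanine mutants, and confirm that the full-length protein loses labeling.

6. In months five to seven, compare uninjected, wild-type, alanine and glutamate versions across three clutches. Inject about 100 embryos per condition, since only a quarter are null. Score blind, genotype afterward and check expression by western.

Keep month eight for repeats. If wild-type rescue isn't working by month three, move the functional test to cultured ciliated cells.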